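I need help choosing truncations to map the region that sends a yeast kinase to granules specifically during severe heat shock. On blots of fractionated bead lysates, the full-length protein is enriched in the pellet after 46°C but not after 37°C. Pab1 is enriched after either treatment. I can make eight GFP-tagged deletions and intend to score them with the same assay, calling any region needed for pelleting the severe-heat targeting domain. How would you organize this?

First establish that targeting really requires severe heat. The kinase could enter foci at 37°C and escape from them in the lysate, even though Pab1 stays behind. Likewise, a deletion that merely weakens retention would be scored as abolishing targeting.

Before cloning, image the full-length strain unstressed and after each heat treatment, and halve those cultures. Collect one half directly. Crosslink its partner straight after stress with 1% formaldehyde for 1 hour on ice, followed by 0.1 M glycine and a wash. Fractionate both, heat in sample buffer for 20 minutes at 95°C, and blot. Score enrichment as the stressed pellet-to-supernatant ratio over the unstressed ratio within each preparation. Confirm that Pyk1 stays soluble, because fixation can trap bystanders.

If 37°C gives foci and enrichment only with crosslinking, drop the idea of severe-heat specificity. Then delete along domain boundaries and test every construct both ways. Losing native enrichment alone suggests a stability defect, whereas also losing foci and fixed enrichment supports a targeting defect. Evidence for recovery by crosslinking is slim, so require microscopy to agree.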